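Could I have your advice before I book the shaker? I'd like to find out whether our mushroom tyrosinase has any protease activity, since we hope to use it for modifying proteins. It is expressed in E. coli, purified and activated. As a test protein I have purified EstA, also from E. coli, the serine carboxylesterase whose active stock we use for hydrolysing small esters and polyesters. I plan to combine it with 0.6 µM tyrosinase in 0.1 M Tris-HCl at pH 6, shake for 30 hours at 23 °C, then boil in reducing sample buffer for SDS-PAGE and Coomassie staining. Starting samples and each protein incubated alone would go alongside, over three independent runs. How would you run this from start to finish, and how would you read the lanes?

EstA can remain intact, be cut, become cross-linked, or be lost to precipitation and tube walls. Only cutting indicates proteolysis, but all three changes weaken its band. Tyrosinase can oxidise exposed tyrosines to quinones, whose cross-links survive boiling and reduction. Over 30 aerated hours this could be appreciable, so band loss alone proves nothing. Very small peptides will also escape the gel or stain poorly.

Could EstA cut itself? It has a catalytic serine, but carboxylesterases are generally very poor at cleaving amides, and accepting polyesters does not imply accepting proteins. Tyrosinase would have to unlock that activity to escape the EstA-alone control. This is unlikely, and the active stock is suitable.

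A protease travelling with the tyrosinase is more credible, particularly if activation used proteinase K or trypsin. Traces could suffice over 30 hours, and the tyrosinase-alone lane would not exclude them. Any activating protease should therefore be removed, and a mock preparation taken through the same purification and activation.

To run the test, combine roughly 0.2 mg/mL EstA with 0.6 µM tyrosinase, alongside the planned controls and EstA plus mock preparation. Check the pH after mixing and at the end, since Tris barely buffers at 6, or substitute MES. Shake gently at 23 °C, sampling at zero, about 6 and 30 hours. Boil whole, unspun samples immediately in reducing buffer, load roughly 3 µg EstA per lane on a gradient gel, and keep the wells for staining. Discrete smaller bands that grow with time only in the mixture indicate cleavage, and mass spectrometry can confirm that they come from EstA. Credit tyrosinase provisionally if the mock is clean and the activity follows it through further purification. Larger bands or material in the wells suggest cross-linking, while unchanged lanes mean no detectable cleavage of this folded substrate.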